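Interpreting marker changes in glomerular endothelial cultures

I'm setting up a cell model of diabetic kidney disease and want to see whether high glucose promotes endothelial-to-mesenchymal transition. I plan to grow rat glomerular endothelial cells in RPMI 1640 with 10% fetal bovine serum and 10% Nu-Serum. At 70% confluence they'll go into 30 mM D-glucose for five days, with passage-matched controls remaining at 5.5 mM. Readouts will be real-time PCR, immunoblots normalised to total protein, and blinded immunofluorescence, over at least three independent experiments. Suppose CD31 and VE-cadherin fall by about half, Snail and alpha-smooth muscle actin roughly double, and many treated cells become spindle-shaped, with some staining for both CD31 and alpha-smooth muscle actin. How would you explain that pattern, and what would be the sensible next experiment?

The markers move in a coordinated way, with endothelial junction proteins falling while a transition-driving transcription factor and a mesenchymal protein rise. A loading error would not produce these opposite changes, so the main question is what else differs between the cultures.

One difference is osmolality. The extra 24.5 mM glucose raises it by roughly 8%, and passage matching does not cancel that. To explain the result, this modest rise would have to sustain the whole programme for five days. Cells generally adjust their volume much sooner, whereas excess glucose continues to drive oxidative stress and TGF-beta signalling. An osmotic contribution is possible, but it is less likely to be the main cause. The serum supplements are shared, although their growth factors may help permit the response. The control does require a reduced-glucose formulation, since standard RPMI contains about 11 mM.

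Another possible difference is cell composition. Overgrowth of contaminating mesangial cells could lower CD31 and raise alpha-smooth muscle actin in bulk measurements. However, halving the endothelial signal would require extensive replacement within five days, starting from 70% confluence, and would not explain individual cells carrying both markers. Confocal sections can confirm that these are single cells and not overlapping ones.

The likeliest explanation is therefore a partial endothelial-to-mesenchymal transition promoted by high glucose, with the double-positive cells representing an intermediate state. The sensible next experiment is to repeat the comparison with an osmotic control of 5.5 mM glucose plus 24.5 mM mannitol or L-glucose, and to test both glucose levels with and without a TGF-beta receptor inhibitor. The same markers should be measured, along with phosphorylated Smad2/3 and albumin permeability. The osmotic control is expected to resemble normal glucose, which would establish glucose specificity, while protection by the inhibitor would identify a pathway needed for the transition.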